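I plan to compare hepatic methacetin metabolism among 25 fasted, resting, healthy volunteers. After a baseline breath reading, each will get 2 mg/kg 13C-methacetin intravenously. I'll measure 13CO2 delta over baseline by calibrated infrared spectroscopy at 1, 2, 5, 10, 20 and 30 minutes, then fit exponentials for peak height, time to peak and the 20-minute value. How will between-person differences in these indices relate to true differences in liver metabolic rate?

Your readings all fall within 30 minutes, when much of the label released by the liver is still in the body. Newly formed 13CO2 enters blood bicarbonate, exchanges with muscle and other tissues over minutes to tens of minutes, and washes out over hours. The breath curve therefore combines hepatic production with each person's CO2 handling.

That would matter little if CO2 handling were nearly identical across volunteers, or if liver differences were huge, as between health and cirrhosis. Fasting and rest help, but pool size, muscle perfusion and CO2 output still vary, and you are trying to resolve differences among healthy livers. Faster movement into tissue pools lowers the peak and can shift its timing, while greater endogenous CO2 output dilutes the label. Subtracting baseline or fitting exponentials removes neither effect.

Expect your indices to track liver metabolic rate only loosely. Two people with the same rate can have different peak heights, peak times and 20-minute values, and some volunteers will be ranked in the wrong order.

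I would give each person a known intravenous dose of 13C-bicarbonate under the same conditions, either on another day or beforehand with the residual signal modelled. Use that curve to estimate individual CO2 kinetics, then recover hepatic 13CO2 production from the methacetin curve. Measure CO2 output too, and check against plasma methacetin clearance, remembering that this depends on liver blood flow as well as enzyme activity.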